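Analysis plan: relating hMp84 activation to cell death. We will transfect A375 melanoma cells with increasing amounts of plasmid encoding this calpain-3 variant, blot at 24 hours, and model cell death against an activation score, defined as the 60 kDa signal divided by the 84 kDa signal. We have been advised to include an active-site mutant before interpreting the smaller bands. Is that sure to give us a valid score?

No. The mutant reliably shows which fragments form without hMp84's own active site, but it may leave no band to score. In A375 cells, inactive hMp84 gives comparable full-length protein and much the same fragments as wild type, while largely lacking its toxicity. The proposed ratio would therefore report activation for a protein that cannot cut anything.

The analysis will proceed as follows.

1. Transfect empty vector, wild type and sequence-verified C42S hMp84 in parallel at each plasmid amount.
2. At 24 hours, collect attached and floating cells separately and keep both, since wild type detaches cells.
3. Run matched samples on one gel, check loading, and compare the full-length band and fragments.
4. Exclude every shared fragment from the evidence for activation.
5. Report any fragment exclusive to wild type as dependent on activity. It could arise directly or through cell death, so it cannot serve as an independent predictor of death.

We expect the 60 kDa band to be shared. We will drop the ratio and test the role of protease activity by comparing death between wild type and C42S at each plasmid amount.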